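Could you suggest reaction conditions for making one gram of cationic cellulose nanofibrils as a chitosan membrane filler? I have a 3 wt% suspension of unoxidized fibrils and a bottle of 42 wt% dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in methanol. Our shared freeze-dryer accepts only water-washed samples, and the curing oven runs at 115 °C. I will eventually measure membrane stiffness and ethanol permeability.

Your freeze-dryer rule affects the chemistry, because it puts a solvent exchange ahead of the cure. Many coating recipes deliberately hold a reagent unreacted until it is heated. Replace the liquid during that interval, and the reagent can go with it.

Standard silanization at pH 4 is such a recipe. With your workup it leaves next to no silane, probably because the silanols have not yet joined together. You would be attributing the properties of plain cellulose to a cationic filler.

What works in practice is a day near pH 8. Stir 33 g of your suspension with 133 mL methanol for half an hour. Separately, mix 83 mL of silane solution with 333 mL water, bring it to pH 8 with dilute sodium hydroxide and stir for two hours. Combine them, check the pH again and stir for 24 hours without heat. Then centrifuge, wash thoroughly, freeze-dry and cure for one to three hours.

Expect some aggregates, presumably self-condensed silane, as the price of retention. Before casting membranes, confirm that an ethanol-washed portion has a positive zeta potential where your starting fibrils are negative.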